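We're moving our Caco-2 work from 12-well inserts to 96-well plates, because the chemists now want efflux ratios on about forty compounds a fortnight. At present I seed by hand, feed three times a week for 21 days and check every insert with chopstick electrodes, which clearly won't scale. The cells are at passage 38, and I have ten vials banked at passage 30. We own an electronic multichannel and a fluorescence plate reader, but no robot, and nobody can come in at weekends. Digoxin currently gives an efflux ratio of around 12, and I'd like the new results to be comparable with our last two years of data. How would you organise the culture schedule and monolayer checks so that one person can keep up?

I'd keep the 21-day culture, medium and membrane type, since faster protocols can change transporter expression. Seed every other Wednesday at your current density per square centimetre, feed Monday, Wednesday and Friday, and assay on the Wednesday three weeks later. Forty compounds in both directions in duplicate, plus controls, fill two plates, or three in triplicate. Single-well feeder trays and an aspiration manifold with a depth stop make feeding quick.

Replace routine TEER with Lucifer yellow in every well after transport, using 100 µM for an hour and reading at about 430/535 nm. Start by rejecting wells above roughly 10 nm/s, then tighten that from your own data. Include digoxin with and without inhibitor, atenolol and propranolol on each plate.

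Before starting, expand one passage 30 vial into about thirty working vials, and thaw one every two to three months to stay within your historical passage range.

For comparability, run 15 to 20 previously tested compounds in both formats on three occasions, including weak P-gp substrates and a BCRP substrate. Digoxin may not give 12 again, so judge by ranking and classification, and reset your limits if needed. Keep a few 12-well inserts going for borderline results, and use the first run to check for edge effects.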